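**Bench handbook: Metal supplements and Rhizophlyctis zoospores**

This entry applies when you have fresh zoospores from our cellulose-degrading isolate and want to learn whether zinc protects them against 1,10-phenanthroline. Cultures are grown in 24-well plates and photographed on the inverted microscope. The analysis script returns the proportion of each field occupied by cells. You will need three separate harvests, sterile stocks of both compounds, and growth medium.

1. Prepare duplicate solvent, zinc, chelator and combination wells per harvest. Add 100 µM ZnCl₂ at seeding, reducing it if zinc alone harms growth.
2. Try 4, 20 and 100 µM phenanthroline, because protection is easiest to see between reversible and overwhelming doses.
3. Photograph on day 5 and **keep even barren-looking plates**. Protected spores may be alive yet too inhibited to add area.
4. Change every well to 1 mL of unsupplemented medium so survivors can grow. Identical handling separates protection from unaided recovery.
5. Confirm that spores remain, returning unattached ones after gentle centrifugation, since losses mimic death.
6. Photograph again on day 9, or later for slow cultures, with unchanged settings. Look for sporangia, because precipitate also adds area.
7. Subtract chelator-only from combination coverage on both days. Use a beta mixed model crossing metal, chelator and time, with wells nested in harvests to account for related readings, and adjust for multiple testing.

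An early advantage shows growth despite exposure, while a late one alone shows preserved capacity to recover. Delayed protection is not well established across species and may be partial or absent.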